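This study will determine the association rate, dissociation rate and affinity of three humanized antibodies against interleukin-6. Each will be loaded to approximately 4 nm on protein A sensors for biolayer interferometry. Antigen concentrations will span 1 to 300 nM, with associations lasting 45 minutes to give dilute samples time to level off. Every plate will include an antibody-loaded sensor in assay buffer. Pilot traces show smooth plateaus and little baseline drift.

The conventional analysis would subtract the buffer sensor and fit the remainder. We will first validate its assumption that free and occupied antibodies leave protein A equally fast. For some antibodies, antigen accelerates release, producing a low, premature plateau despite a quiet reference. How often this happens is not established, so all three will be checked.

Before kinetic measurements, sensors with matched loads will spend two hours in 300 nM interleukin-6, an unrelated protein or buffer. An unrelated antibody will also receive interleukin-6. Release will be defined as a raw decline steeper than the reference's, occurring only with the matching pair. The trace need not drop below the reference.

Constants for affected antibodies will come from covalent coupling to amine-reactive sensors. Dividing by the reference's remaining fraction misses the same loss, and shorter, more dilute associations may not reach equilibrium. Fits that include a loss term depend on starting values and will serve only for comparisons.

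Unaffected antibodies will receive standard subtraction, with results accepted once covalent coupling reproduces their curve shapes and constants.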